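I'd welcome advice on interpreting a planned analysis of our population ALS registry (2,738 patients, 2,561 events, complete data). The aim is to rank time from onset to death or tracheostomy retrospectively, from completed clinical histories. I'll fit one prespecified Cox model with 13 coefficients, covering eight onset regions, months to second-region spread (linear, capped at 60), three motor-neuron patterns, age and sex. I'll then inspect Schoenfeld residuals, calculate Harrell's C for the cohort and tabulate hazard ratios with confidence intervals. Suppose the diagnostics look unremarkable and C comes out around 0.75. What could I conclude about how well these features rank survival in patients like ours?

The first thing I would weigh is that you are scoring the model on the patients used to fit it. You have 2,561 events for 13 coefficients, or nearly 200 each, so there is little room to fit noise in a prespecified model. I would roughly expect optimism in C of a few thousandths, against sampling uncertainty of about ±0.01 and a margin over chance of 0.25. A rare onset region with 30 patients could have a hazard ratio uncertain by roughly 40%, but would barely affect the overall ranking.

The second issue is that spread time is learned during follow-up. Someone who spreads at 40 months must have survived 40 months, so part of its association with survival is built in. Spread commonly takes about a year or less, against survival of roughly three years, so this constraint bites mainly among slow spreaders and very early deaths. It would undermine a claim of prediction at onset, but your stated aim is to rank completed histories, where that information is legitimately available. The cap at 60 months merely stops this feature distinguishing among the slowest spreaders, and any discrimination lost is already reflected in C.

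You could therefore conclude that these features together rank survival reasonably well in retrospect: in about three of four comparable pairs, the patient with the higher risk score reaches death or tracheostomy first. With only 6.5% censored and negligible overfitting, a value close to 0.75 should hold for similarly documented patients from your population. Report it as apparent, retrospective concordance, and describe the spread hazard ratio as an association that includes the time survived before spread. It does not measure how well you could forecast survival at onset or diagnosis.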